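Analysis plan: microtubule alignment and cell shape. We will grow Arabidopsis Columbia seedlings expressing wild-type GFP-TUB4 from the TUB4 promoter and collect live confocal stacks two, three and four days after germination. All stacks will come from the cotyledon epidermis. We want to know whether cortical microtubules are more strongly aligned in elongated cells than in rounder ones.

How well a tagged tubulin labels microtubules depends on the tissue. Under its own promoter, wild-type GFP-TUB4 marks cortical arrays in Arabidopsis shoots but remains cytosolic in roots, where live imaging calls for the T166A variant. Our measurements all come from cotyledons, which are shoot organs, so the wild-type fusion suits the job.

We will therefore keep the planned line. For each cell, we will project the outer cortex, trace the outline and measure filament alignment, then relate alignment to aspect ratio, with cells grouped by seedling.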